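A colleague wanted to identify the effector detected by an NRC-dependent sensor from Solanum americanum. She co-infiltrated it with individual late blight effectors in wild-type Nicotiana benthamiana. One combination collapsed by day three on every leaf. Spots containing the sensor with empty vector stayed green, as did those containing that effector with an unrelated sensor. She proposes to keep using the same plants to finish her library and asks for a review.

Her plan is sound. Wild-type plants become a problem when a foreign sensor activates their NRC helpers with no effector present, making every spot look like a hit. That calls for nrc2/3/4 plants supplied with a donor helper that stays quiet with the sensor. Here the sensor with empty vector left the tissue green, and its response to one effector shows that it works with the resident helpers. Replacing them is unnecessary. She should treat that effector as recognized and finish the screen in wild type with the same controls.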